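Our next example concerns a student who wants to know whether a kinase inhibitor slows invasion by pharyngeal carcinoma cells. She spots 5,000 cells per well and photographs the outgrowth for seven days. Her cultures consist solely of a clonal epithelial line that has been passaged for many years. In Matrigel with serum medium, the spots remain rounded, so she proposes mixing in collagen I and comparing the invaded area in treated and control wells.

Is that sensible? Collagen becomes a liability when a dense tumour culture includes its own fibroblasts, since they contract the fibres and can tear down the gel in some five days. For those cultures, you would use pure Matrigel and stimulate invasion with endothelial and fibroblast-conditioned media. But look at what she is plating. A clonal epithelial line contains no fibroblasts, so that source of contraction is absent. She should add the collagen, keep her usual medium, include her normal vehicle controls and compare invaded areas as she planned.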